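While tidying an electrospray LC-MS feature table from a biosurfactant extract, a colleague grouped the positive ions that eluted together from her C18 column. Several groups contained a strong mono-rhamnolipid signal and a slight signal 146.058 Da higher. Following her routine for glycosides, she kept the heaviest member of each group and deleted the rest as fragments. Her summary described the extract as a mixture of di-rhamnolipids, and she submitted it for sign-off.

She may have deleted the actual products. Rhamnose can apparently be gained as well as lost during electrospray, making a slight, exactly coeluting di-rhamnolipid signal a suspected artifact. She should restore the rows and compare each pair's traces. Wherever the heavier ion lacks a separate peak, the dominant mono-rhamnolipid becomes the working assignment. Because evidence for sugar gain is sparse and abundance is not proof, approval should wait until she has compared retention with mono- and di-rhamnolipid standards and looked for the heavier ion in pure mono-rhamnolipid at a comparable concentration.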